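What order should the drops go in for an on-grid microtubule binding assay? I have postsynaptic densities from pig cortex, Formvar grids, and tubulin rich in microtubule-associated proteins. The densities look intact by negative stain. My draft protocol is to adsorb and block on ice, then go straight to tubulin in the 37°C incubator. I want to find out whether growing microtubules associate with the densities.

**Best answer:** Add a second block at 37°C before the grid ever meets tubulin. With cold blocking alone, the warmed film can hold microtubules that then look bound to nearby densities. Prewarming in buffer would leave any newly exposed sites open.

1. On ice, adsorb for 10–15 minutes, then block with 10% goat serum for 10 minutes and 5% bovine serum albumin for 3 minutes, both in Tris-buffered saline.
2. Rinse in cold tubulin buffer.
3. **Block with 10% goat serum for 15 minutes at 37°C**, then rinse briefly. Both serum drops need 1:100 protease inhibitor cocktail.
4. Float on cold tubulin at 2 mg/mL with 1 mM GTP and 5% glycerol, then incubate in a humid chamber at 37°C for about 5 minutes.
5. Fix in 1% glutaraldehyde for 5 minutes at room temperature, rinse, and stain.

The benefit is not well quantified, so compare unblocked, cold-blocked, and twice-blocked grids without densities. Proceed when the first show microtubules and the last have hardly any. Judge contacts against identically blocked latex beads of similar size.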